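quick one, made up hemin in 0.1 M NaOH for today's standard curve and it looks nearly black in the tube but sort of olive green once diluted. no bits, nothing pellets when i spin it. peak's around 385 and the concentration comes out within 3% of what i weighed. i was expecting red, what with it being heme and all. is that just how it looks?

Yes, that's just how it looks. Hemin in NaOH is nearly black when concentrated and olive green to greenish brown when diluted. A peak around 385 nm, no pellet and a concentration within 3% of what you weighed all say the stock is good.

The red you're thinking of comes from ferrous heme bound to protein, as in oxyhemoglobin. Hemin contains ferric iron, and in alkali its chloride is replaced by hydroxide to give hematin, which absorbs differently.

Go ahead with the curve. Keep the stock wrapped in foil, make it fresh each day, and prepare the dilutions just before use, since dilute hemin tends to aggregate and stick to plastic, especially near neutral pH.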